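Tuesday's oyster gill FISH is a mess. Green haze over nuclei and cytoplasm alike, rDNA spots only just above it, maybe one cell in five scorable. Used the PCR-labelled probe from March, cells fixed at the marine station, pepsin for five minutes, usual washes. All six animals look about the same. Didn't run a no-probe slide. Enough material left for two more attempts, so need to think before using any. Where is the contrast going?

My best bet is autofluorescence, since gill often glows green, aldehyde fixation makes it worse, and the haze covers cytoplasm in all six animals. Next is the March probe sticking because its fragments are too long or it carries free label. Third is leftover cytoplasm from too little pepsin.

I can check most of this without spending an attempt. I'll view Tuesday's slides in an unused orange or red channel, where the same haze would suggest autofluorescence. Better still, a tiny drop of fixed cells in DAPI alone, at Tuesday's exposure, will show whether they glow without probe. I'll also run the probe on a gel, looking for 200 to 500 bp, and ask the station about fixative and storage.

If unprobed cells glow, I'll relabel in far red and, if they were aldehyde fixed, add fresh 0.1% sodium borohydride for two 10 minute treatments. If they're dark, I'll fragment the probe as needed, clean it up and halve the concentration. If phase contrast shows thick cytoplasm, I'll compare 5 and 10 minutes of pepsin.

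The first attempt will be small spots from one animal, covering the original conditions, the likeliest fixes and no probe. The second stays in reserve for the winner. If nothing helps, I'll request fresh gill in 3:1 methanol and acetic acid, dissociated in 50% acetic acid to strip the cytoplasm.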